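An analyst would expect any piece of clean plasma on a blood-separating strip to give the same answer. In fact, protein recovery is highest next to the red cells, for reasons unknown. Cutting different strips at different positions therefore creates differences, or conceals real ones. Any uneven object can mislead in this way when the portion examined varies.

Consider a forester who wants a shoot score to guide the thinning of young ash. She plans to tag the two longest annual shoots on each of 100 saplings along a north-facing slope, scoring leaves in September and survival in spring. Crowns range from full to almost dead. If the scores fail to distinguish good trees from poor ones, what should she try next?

Choosing the longest shoots lets the sampled portion vary with the tree, which can cancel a real contrast. Her tag is the analyst's cut: it falls in the crown of a sound sapling, but often on a collar sprout of a ruined one. Poor trees could thus score well enough to be kept.

Field observations, still sparse and unexplained, indicate that very vigorous shoots bearing over 20 leaves can largely escape necrosis and next-spring death. Unlike a strip, a tree offers no fixed distance at which to sample, so she must classify its shoots. She should set the vigorous ones apart, tag two ordinary branch terminals per sapling, record origin and leaf count, and compare spring mortality among those ordinary shoots.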